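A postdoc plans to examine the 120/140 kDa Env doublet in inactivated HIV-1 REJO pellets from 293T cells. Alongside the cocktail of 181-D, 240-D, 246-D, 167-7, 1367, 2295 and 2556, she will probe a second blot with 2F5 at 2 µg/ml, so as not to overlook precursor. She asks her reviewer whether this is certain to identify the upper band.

Her plan is right, although it will not prove the band's identity. In this system, 2F5 does stain the upper band, weakly, while the cocktail shows strong free gp41 and no doublet. Precursor is the likely explanation, but a gp120 glycoform carrying a little gp160 at the same position could look alike. She should proceed, adding Env-free particles and known gp160 matched to that band by anti-gp120 intensity. If 2F5 stains the standard and band similarly and specifically, she should report that the band probably contains gp160.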